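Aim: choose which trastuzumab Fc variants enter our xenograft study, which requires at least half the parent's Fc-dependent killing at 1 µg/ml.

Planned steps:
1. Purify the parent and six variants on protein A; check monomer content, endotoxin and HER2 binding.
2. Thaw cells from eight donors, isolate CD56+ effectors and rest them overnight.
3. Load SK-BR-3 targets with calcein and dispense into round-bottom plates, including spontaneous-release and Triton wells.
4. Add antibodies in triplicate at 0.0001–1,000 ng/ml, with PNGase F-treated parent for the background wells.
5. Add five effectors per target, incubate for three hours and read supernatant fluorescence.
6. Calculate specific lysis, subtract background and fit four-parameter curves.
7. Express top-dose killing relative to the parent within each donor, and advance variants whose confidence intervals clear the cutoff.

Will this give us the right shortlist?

Because the shortlist depends on a ratio at one concentration, anything that shifts killing at that dose matters most. At 1 µg/ml, trastuzumab will probably be on its plateau, so variants with weaker potency may match the parent. That is acceptable because your criterion specifies killing at exactly that concentration. Donor CD16 differences are reasonably handled by comparing within donors, overnight rest helps thawed effectors recover, and the spontaneous-release wells account for calcein leakage.

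The background wells are harder to defend. Subtracting PNGase F-treated parent assumes that it has no Fc-dependent activity. The enzyme works most readily on denatured proteins, whereas your antibody must remain folded, with its glycans partly sheltered between the Fc domains. Native digestion can reach completion, but nothing in the plan confirms that. SK-BR-3 cells carry so much HER2 that, as a rough estimate, a few ng/ml of intact trastuzumab can give substantial killing. Just one percent undigested antibody would supply 10 ng/ml at your top dose. Although it would compete with digested antibody for HER2, dense coating could also let weak residual receptor binding contribute.

Any such killing would be subtracted from both variant and parent, pushing weaker variants down disproportionately. For illustration, suppose the parent kills 50 percentage points above natural killing and a variant kills 30, giving a true ratio of 60 percent. If the treated parent contributes 15 points, you would calculate 15 divided by 35, or 43 percent, and reject a qualifying variant. All eight donors would share the same faulty reagent, so their agreement would not expose the bias.

I would make one change: use targets and each donor's effectors with an Fc-free trastuzumab Fab, made recombinantly and matched for binding sites, as the subtracted background. This captures natural killing and HER2 occupancy without engaging CD16. I cannot tell how active your digested preparation would be, but I am fairly confident that subtracting it risks losing acceptable variants near the cutoff.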